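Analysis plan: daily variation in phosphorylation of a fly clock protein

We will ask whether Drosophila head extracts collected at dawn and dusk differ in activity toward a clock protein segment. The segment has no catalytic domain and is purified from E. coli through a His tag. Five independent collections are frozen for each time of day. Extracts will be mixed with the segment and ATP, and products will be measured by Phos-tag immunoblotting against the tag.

The primary outcome will be the increase in shifted fraction over a measured starting value. An endpoint alone could include phosphate attached by E. coli, which would exaggerate both activities and pull their ratio toward one. Lacking a kinase domain does not protect a substrate from this. Evidence on its frequency and extent is limited, so every batch will be screened.

1. We will run untreated and phosphatase-treated substrate on both Phos-tag and conventional gels. A retarded band that appears only with Phos-tag and responds to phosphatase will count as prior phosphorylation. Batches without it will proceed to step 4.
2. Affected batches will receive alkaline phosphatase lacking a His tag, in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂. Starting from six hours at 37 °C, a pilot will find the dose and time beyond which the band fades no further. We will include a mock incubation and watch for precipitation and breakdown. Stripping will be omitted if the relevant kinase needs a priming phosphate, but the baseline will still be measured.
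3. We will recover the substrate on Ni-NTA, since residual phosphatase would undo the reaction. After dialysis into kinase buffer free of phosphate and EDTA, we will check for remaining shift and aliquot.
4. One batch will supply every comparison. Initial conditions will be 2 µg substrate, 30 µg extract protein and 50 µM ATP for three hours at room temperature. Each extract will have a complete reaction stopped immediately, and each run will have a no-extract control.
5. Dawn and dusk samples will share a gel. We will calculate f = slow/(slow + fast) and compare Δf = f(3 h) − f(0), treating collections as replicates.
6. We will verify loading on a conventional gel and confirm that phosphatase removes the acquired shift.

Differences in Δf will be attributed to the overall balance of kinases and phosphatases in the extracts.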